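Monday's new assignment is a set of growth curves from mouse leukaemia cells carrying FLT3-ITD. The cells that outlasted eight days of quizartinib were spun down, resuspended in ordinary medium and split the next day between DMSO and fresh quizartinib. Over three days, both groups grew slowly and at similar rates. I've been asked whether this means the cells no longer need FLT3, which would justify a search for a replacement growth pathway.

A kinase can remain switched off after its inhibitor has been washed out of the medium. My two curves might therefore match simply because FLT3 was suppressed in both. I have no direct evidence of that in these cells, and counts alone can't settle it. Converting them to growth rates would just reuse the doubtful DMSO group.

What I need most is phospho-FLT3 over total FLT3 in that group. I'll reproduce the spins exactly and collect lysates on days 0, 1, 3, 4, 7 and 15, which includes the split and final count. Parental cells and survivors left on quizartinib will anchor the scale, so the recovered fraction is (washed − on-drug)/(parental − on-drug). Phospho-ERK won't do, since the very bypass pathway we're imagining could restore it.

I can't just impose a long rest, because the cells may lose their tolerance. I'll repeat the split as soon as FLT3 recovers, with parental, on-drug and newly washed cells alongside, and record starting counts. For now, I can only say that adding quizartinib a day after washing made little difference.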